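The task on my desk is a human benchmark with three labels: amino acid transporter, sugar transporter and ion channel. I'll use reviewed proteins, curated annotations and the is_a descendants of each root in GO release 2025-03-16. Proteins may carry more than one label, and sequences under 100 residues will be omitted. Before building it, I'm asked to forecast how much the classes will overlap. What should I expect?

Biology suggests a small overlap, since a few carriers, such as the excitatory amino acid transporters, also conduct ions. But I'll be measuring overlap in a hierarchy where one category can have several parents. A single mistaken parent gives everything in that category an extra label, which looks exactly like a real second function.

I couldn't deduce where that happens, but one case is known. In this release, glutamate-gated ion channels (GO:0004970) also descend from amino acid transporters (GO:0015171). Glutamate is their trigger, and their cargo is inorganic ions. So I expect a block of receptors, from a family of 18 human genes, to carry both labels. They might make up 10–20% of the amino acid class, though that's only an estimate. The benchmark would exaggerate dual function and penalise models that correctly call them channels alone.

Curated evidence won't stop this, because the error lies in an is_a link. Before collecting proteins, I'll read each contributing term against its class definition. For amino acid transport, I'll allow the root and its descendants minus the GO:0004970 branch, leaving that branch in the channel class. I'll assign labels from direct annotations, so that proteins with independent evidence for both activities keep both. Then I'll list the overlap by family, which should show the true dual-function carriers without the receptor block.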